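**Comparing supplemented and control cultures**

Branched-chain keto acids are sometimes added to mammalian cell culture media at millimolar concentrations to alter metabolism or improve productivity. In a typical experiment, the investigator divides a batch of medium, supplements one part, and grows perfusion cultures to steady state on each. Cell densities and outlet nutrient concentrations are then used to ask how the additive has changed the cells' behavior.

A common origin does not guarantee that two media differ only in the additive. At around 10 mM, keto isoleucine can lower riboflavin to roughly a third of its original level in fresh, cell-free medium. This estimate rests on sparse evidence and cannot serve as a correction factor. Thiamine, by contrast, forms adducts when warm yet remains essentially undepleted.

Riboflavin must therefore be quantified in each finished medium, using a labeled internal standard or standard addition. The assay is repeated on cell-free samples kept under actual storage and culture conditions.

Uptake is then q = D × (Cin − Cout)/Xv, where D is perfusion rate, Xv is viable cell density, and both concentrations belong to the culture in question. Chemical loss within the vessel is subtracted from the numerator. Suppose the control inlet is 10 units, the supplemented inlet 4 and its outlet 2. Borrowing the control value would inflate uptake fourfold.

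Because riboflavin supports respiration, its loss may also confound growth comparisons. Where the media differ, the investigator should restore the vitamin, confirm its concentration and see whether the response persists.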